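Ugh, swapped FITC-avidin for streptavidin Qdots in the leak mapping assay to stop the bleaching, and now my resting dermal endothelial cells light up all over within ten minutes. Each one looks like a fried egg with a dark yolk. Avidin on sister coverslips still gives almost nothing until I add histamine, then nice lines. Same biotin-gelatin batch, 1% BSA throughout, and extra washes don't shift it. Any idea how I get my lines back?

Go back to a protein tracer, because streptavidin dots appear to cross through cell bodies and so map junctional leaks poorly. The quickest fix is Alexa Fluor 488 or 647 streptavidin, which bleaches less than FITC. Try 10 to 25 µg/mL for two to three minutes, then wash, fix and mount in antifade.

Your avidin coverslips say the junctions are fine. The dark yolk is probably the nucleus, and I'd consider these causes:

1. Most likely, dots are crossing the thin cytoplasm and binding the gelatin beneath, sparing the thick nuclear region. Washing won't undo that binding.
2. The cells may be taking up and retaining the dots, which looks much the same. If you must use dots, try a one to two minute pulse at around 5 nM, label at 4 °C, or stimulate, briefly fix without detergent, then label. These may reduce both uptake and crossing, but check against avidin, since cooling and fixation can create leaks.
3. The coating may stick to the cell surface, although that usually covers the nucleus as well. Lower the concentration or change the coating.

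To distinguish them, take a confocal stack with a membrane stain and see whether the dots are inside, below or on top. That is hard to resolve in thin cytoplasm, so also try dots preblocked with excess biotin: gelatin binding should disappear, while uptake and sticking persist.

If you already label after permeabilising, move the dots before that step, since they can bind endogenous mitochondrial biotin.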